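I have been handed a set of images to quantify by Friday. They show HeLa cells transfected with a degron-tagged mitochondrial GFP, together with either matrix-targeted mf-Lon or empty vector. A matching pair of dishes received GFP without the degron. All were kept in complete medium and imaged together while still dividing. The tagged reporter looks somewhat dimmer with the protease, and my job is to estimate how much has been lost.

Does harvesting well-fed, dividing cells matter here? It would in ade2 yeast, where mf-Lon degradation shows up only after adenine runs low and growth slows. These are human cells, though, and they degrade the reporter without adenine withdrawal. A partial loss, somewhere around half, would be unsurprising.

I can use the images as they are. I will subtract background, average the mitochondrial GFP signal of transfected cells in each dish, and calculate loss as 1 − (protease signal / empty-vector signal). The same calculation on the degron-free pair will show whether the dimming depends on the tag.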